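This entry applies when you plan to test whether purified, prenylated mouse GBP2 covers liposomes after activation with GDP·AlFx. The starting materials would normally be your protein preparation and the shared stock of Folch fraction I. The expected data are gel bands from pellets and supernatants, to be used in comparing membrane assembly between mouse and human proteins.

1. Make 100 nm liposomes from brain polar lipid (BPL) as well as Folch. Farnesylated human GBP1 coats BPL but mostly polymerizes free of Folch membranes. That result varies by lab and is not established for mouse GBP2, so compare our stocks directly.
2. Set up 10 µM protein in magnesium-containing buffer with each lipid at 0.5 mg/ml, and once with none. The last tube matters because free polymers can pellet and pass for bound protein.
3. Give every tube 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. An unactivated control would miss polymerization.
4. Dilute a portion tenfold for negative-stain electron microscopy and spin the rest. If the lipid-free protein stays soluble, pelleting with liposomes shows binding, but coverage still needs images.
5. Look for a fringe tracking the vesicle surface. For reference, human GBP1 coats are about 30 nm thick, and its free discs are about 60 nm wide.
6. Choose from the grids. With no coats, try fresh lipids if the lipid-free sample has polymers, and otherwise check prenylation and activation. With coats on Folch, keep it. With coats only on BPL, use BPL.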